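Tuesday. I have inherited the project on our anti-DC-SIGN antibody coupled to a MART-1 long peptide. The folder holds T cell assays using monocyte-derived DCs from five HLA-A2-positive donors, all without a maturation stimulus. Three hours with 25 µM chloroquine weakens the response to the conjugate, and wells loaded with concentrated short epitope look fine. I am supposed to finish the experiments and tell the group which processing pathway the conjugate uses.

The standard move would be to call this endosomal because the short-epitope control survived, but that control can miss a loss of HLA-A2. This very chloroquine exposure can lower surface HLA-A2. Plentiful peptide probably saturates the T cells anyway, while scarce processed peptide cannot. Five agreeing donors could all share that artifact.

So my first job is staining HLA-A2 after every inhibitor, at the assay's dose, duration and activation state. For each donor I need (drug fluorescence − background) / (vehicle fluorescence − background), plus viability. I will also dilute the epitope until it matches the conjugate's response and compare drug with vehicle there.

The evidence for this loss is thin, and it might explain little or all of our inhibition. If both checks hold steady, the confound is unlikely. If HLA-A2 drops, I can only write "chloroquine-sensitive, with impaired processing and reduced MHC-I availability unresolved." That is also all I can write today.

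The other big gap is activation. TLR4 signaling can make the same antigen proteasome-dependent, so I need parallel panels with and without 100 ng/ml LPS, added with the conjugate. I must avoid overnight prestimulation, which can remove roughly nine tenths of the DC-SIGN I am targeting.

Each panel gets 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor in separate wells, from 30 minutes before the three-hour pulse until its end. After washing, I will measure CD107a/b at 45 minutes of coculture, since reversible inhibition can fade. I will collect overnight interferon-γ too, because the short assay can miss enhancement by LPS.

Then I will assign one route per state, using only drugs that spare HLA-A2 and viability. If both proteasome inhibitors reduce presentation, I will confirm cytosolic processing by TAP blockade. Whether LPS redirects our particular conjugate remains something to test.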